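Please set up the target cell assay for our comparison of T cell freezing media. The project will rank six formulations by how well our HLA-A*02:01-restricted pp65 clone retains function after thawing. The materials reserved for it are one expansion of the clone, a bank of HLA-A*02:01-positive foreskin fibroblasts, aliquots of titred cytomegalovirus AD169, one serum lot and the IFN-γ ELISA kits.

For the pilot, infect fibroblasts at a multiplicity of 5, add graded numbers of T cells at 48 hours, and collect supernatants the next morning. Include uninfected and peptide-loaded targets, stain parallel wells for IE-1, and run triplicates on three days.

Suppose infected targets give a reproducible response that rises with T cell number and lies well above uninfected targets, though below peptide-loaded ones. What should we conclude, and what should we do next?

A reproducible, graded response well above uninfected targets would tell me that the clone recognises infected fibroblasts under these conditions. The gap below peptide-loaded targets is what I would expect. Added peptide can load far more HLA molecules than natural processing does, and AD169 retains the US2 to US11 genes that reduce class I presentation. Those genes might have erased the signal by 48 hours, but this result would show that enough pp65 is presented. The IE-1 wells cover uneven infection, and the uninfected wells cover reactivity to the fibroblasts or serum.

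I could not say how much antigen came from incoming particles and how much was newly made, since pp65 is abundant in the inoculum. That should not affect a ranking of freezing media, because every formulation meets the same targets and virus stock. Nor does cytokine-driven bystander activation seem a likely explanation for a strong response from a pp65 clone on HLA-matched fibroblasts without accessory cells.

For a better medium to stand out, losing functional cells has to lower the IFN-γ reading. A saturated assay would hide that loss, but the titration tests this directly, and fewer cells give less signal. Repeating it on three days shows roughly how small a difference I can resolve, while the single expansion, fibroblast bank and serum lot limit drift. Similar formulations may still tie, and the ranking will describe IFN-γ secretion rather than every T cell function, but I am fairly confident that a useful difference would show.

I would conclude that the assay is fit for this comparison and move on to the six formulations without further optimisation. I will test them side by side on each assay day, at T cell numbers on the rising part of the pilot curve, keeping the same infection conditions and controls.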